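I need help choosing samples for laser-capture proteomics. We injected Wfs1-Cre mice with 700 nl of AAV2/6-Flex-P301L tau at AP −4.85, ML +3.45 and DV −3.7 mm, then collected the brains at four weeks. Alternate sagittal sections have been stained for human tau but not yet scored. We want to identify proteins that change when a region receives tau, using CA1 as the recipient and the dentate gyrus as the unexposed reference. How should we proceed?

Your depth of −3.7 mm stands out, because it may make your reference the main recipient. Wfs1-Cre does not by itself spare the dentate. At these AP and ML coordinates, spread is CA1-selective from DV −3.3, but from −3.7 it reaches the dentate, with less in CA1. Your contrast could shrink or reverse.

Before capturing anything, have a colleague classify each injection by its center and ventral extent with the hippocampus hidden. Then score both subfields from about 0.9 to 3.2 mm lateral, counting somata with at least twice the signal of negative neurons in the same image. Divide by area and calculate CA1 minus dentate density. Yours may well be negative, but support for that prediction is modest, so rely on your counts. Check CA1 for transgene RNA too, since it expresses Wfs1.

Treat tau-positive dentate as exposed tissue, and compare it with dentate from control-vector mice. For your original design, verify −3.3 with a Cre-dependent reporter, inject a new cohort there and analyze it separately.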